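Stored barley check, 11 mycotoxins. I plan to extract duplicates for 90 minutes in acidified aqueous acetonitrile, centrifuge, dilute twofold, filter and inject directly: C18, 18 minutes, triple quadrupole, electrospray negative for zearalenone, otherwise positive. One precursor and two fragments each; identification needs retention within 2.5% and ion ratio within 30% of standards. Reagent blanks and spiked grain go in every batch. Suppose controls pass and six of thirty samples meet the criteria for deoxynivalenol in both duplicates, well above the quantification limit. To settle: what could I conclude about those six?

Those six samples contain deoxynivalenol, identified to the normal standard for confirmatory LC-MS/MS and at quantifiable levels.

Could something else in the barley or solvents be producing the peaks? It would have to elute within 2.5% of the standard, share the precursor mass, give both fragments and give them in nearly the right ratio. A stray peak in one transition is common enough in a dilute grain extract, particularly near the detection limit. A match on all these criteria, well above the quantification limit, is very unlikely. Solvent impurities would also appear in the reagent blanks, which are clean, and an ordinary barley constituent should turn up across most of the thirty samples. Deoxynivalenol is also among the commonest mycotoxins in barley, so six positives is an entirely credible result.

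Agreement between duplicates argues against a one-off handling or injection error, and the passing spikes show that the method recovers and identifies the toxin in grain. No further identity test is needed.

Report the six as positive, each with its duplicate mean in µg/kg, the measurement uncertainty and whether recovery correction was applied. Compare each concentration with the limit for the barley's intended food or feed use, since being above the quantification limit does not itself mean exceeding that limit. Record the other twenty-four as not confirmed for deoxynivalenol at the method's reporting limit.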